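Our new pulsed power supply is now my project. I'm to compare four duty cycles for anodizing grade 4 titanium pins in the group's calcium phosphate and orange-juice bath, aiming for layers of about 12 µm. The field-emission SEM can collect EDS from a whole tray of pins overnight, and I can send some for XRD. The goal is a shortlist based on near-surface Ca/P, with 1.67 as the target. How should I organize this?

The overnight run shouldn't set my shortlist. Juice-anodized grade 4 titanium can give Ca/P several tenths higher on the intact surface than in section, so a mostly hydroxyapatite coating can look like a miss. That isn't established across waveforms, but I'll expect it with ours.

After surface spectra and thin-film XRD, I'll cut and polish pins from every duty cycle. I'll take three line scans per coating at 5,000–10,000× and three points per micrometer, then compute atomic Ca/P in the outer 2 µm. Both views will use 12 kV.

Why would they differ? A surface spectrum may blend different depths, though that idea is untested. Alternatively, wet polishing may strip a calcium-rich residue. My comparison can't separate these, because sectioning changes the sampled depth and could remove residue at the same time.

The open cause affects my reporting: sections might miss real surface calcium, so both values go in the table. It doesn't alter my choice, since sections match diffraction better overall. I'll shortlist from the sections and verify phases by XRD.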